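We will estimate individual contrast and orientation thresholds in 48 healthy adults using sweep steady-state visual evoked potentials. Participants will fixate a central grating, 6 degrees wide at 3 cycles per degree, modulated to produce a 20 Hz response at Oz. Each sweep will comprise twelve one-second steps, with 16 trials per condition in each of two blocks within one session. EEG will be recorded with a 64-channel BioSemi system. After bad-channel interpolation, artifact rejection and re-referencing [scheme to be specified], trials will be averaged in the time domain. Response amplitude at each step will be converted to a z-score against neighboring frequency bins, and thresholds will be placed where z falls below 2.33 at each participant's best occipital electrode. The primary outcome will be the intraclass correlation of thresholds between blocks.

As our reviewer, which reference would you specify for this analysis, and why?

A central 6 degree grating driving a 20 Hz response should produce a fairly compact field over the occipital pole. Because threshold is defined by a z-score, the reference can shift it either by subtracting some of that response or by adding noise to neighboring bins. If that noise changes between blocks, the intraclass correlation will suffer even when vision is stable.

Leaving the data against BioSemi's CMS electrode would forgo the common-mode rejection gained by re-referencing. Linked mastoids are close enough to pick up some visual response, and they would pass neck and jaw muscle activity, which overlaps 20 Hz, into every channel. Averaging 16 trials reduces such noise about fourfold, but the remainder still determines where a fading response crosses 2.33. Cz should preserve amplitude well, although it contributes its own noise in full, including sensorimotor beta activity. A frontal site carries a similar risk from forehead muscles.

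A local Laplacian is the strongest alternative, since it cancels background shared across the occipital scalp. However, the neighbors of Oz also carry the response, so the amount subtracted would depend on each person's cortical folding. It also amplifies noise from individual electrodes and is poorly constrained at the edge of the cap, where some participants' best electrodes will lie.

Those costs matter only if they lower the z-score, so which shrinks more under local subtraction, the response or the background? A compact response falls off between Oz and its neighbors, leaving part of it intact, while widespread background is nearly equal at those sites and largely cancels. The common average would preserve more microvolts, but it risks leaving that posterior background in place and importing distant muscle activity. Cortical folding is the same in both blocks, averaging several neighbors dilutes their individual noise, and Oz has electrodes on all four sides.

I would therefore specify the mean of Oz, O1, O2, POz and Iz as the reference. Including Oz merely scales its difference from the other four by 0.8, which cancels in the z-score. I expect better detection at weak steps and probably more repeatable thresholds, although the size of the gain is uncertain. Confirm on a scalp map that both responses are compact, since a broad one would cancel too, and choose each participant's single electrode from the strongest steps.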